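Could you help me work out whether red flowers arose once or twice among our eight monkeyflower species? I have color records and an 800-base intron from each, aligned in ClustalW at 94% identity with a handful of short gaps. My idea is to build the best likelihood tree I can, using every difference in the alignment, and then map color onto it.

Your count depends on whether the red species group together, so secure the topology first.

Build the main tree with gaps treated as missing. Modeling indels column by column seems to use more evidence, but ClustalW can stack unrelated bases together even at your identity. The model explains those columns with events that never happened, which can cancel its advantage and leave it slightly worse at grouping species.

Next, reconstruct color on that tree and its bootstrap replicates, and repeat with the indel model. If the counts disagree, simulate families resembling your intron, delete the gap characters, and realign with your ClustalW settings. Favor whichever method recovers more true topologies from the realigned data. The default rests on limited simulation evidence, and an edge of a few percent cannot settle one dataset, so report the count as unresolved if it hinges on that choice.

If your color reconstruction uses branch lengths, also try indel-model lengths on the chosen topology. That model can still give better relative lengths after losing its lead in branching order.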